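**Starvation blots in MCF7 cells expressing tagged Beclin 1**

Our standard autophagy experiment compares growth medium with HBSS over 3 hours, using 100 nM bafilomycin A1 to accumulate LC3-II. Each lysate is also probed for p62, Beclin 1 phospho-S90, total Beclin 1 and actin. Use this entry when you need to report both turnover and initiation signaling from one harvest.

1. Prepare both media with and without bafilomycin. Never omit the untreated dishes, because our standard dose raises phospho-S90 even in growth medium.
2. **Score starvation from untreated dishes only.** Calculate phospho-S90/total Beclin 1, then divide the HBSS value by the growth-medium value. A treated denominator is already elevated and can hide part of the response.
3. Record the treated-to-untreated ratio in growth medium too. No dependable figure exists for this drug effect, and it may not add to that of starvation.
4. Give additional fed dishes 5 mM N-acetylcysteine 1 hour ahead of drug or vehicle. Suppression of the band points to reactive oxygen species, an explanation that still has little testing behind it. Analyze these dishes apart, as antioxidants can affect autophagy.
5. Obtain flux by subtracting untreated from treated LC3-II/actin in each medium. Confirm with p62 loss in untreated dishes, since drug-inflated basal flux is possible, though unproven.
6. When drug and starvation effects are comparable, shorten the exposure while retaining LC3-II accumulation. Check questionable bands against S90A, which cannot be phosphorylated there.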